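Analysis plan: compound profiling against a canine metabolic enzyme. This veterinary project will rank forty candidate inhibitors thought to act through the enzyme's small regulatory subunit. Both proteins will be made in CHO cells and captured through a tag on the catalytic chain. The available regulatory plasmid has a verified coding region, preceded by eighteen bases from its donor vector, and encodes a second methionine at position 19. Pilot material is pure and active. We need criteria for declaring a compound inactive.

No compound will be declared inactive until the regulatory subunit is shown to be intact. Donor bases may redirect initiation to residue 19, and the resulting protein could dominate a pure, active preparation while lacking regulation. Evidence for this effect is limited, but removing the bases costs little.

**Constructs.** We will reamplify the gene with a forward primer containing only a clamp, cloning site, Kozak element and the native coding start. Residue 2 will be retained, and no N-terminal tag added. A reference construct will begin at methionine 19. Both will be sequenced from promoter through downstream junction.

**Identity.** The expected difference is 18 × 0.11, or about 2 kDa. Screening material must give one regulatory band above the reference in adjacent lanes. Doublets or comigration will trigger mass spectrometry, whichever band is strongest.

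**Function.** Specific activity and dose response to the natural inhibitor will be measured for free enzyme, intact complex and reference complex. If all three behave alike, profiling will pause while we investigate the construct.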